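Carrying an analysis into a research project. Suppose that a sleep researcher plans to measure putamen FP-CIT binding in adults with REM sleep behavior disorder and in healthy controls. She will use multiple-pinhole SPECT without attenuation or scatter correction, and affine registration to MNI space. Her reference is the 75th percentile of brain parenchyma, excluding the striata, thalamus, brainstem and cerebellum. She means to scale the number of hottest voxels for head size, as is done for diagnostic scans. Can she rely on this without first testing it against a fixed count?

Yes, she can. Her tracer, collimator type, reconstruction, registration and reference region are those with which the correction is known to work, and her participants are adults. Recruiting them through a sleep clinic changes none of these conditions.

A fixed count would be the poorer choice. It gives higher ratios in smaller heads, which widens the normal range and makes reduced binding harder to distinguish. Scaling takes away a little more than half of that dependence.

For each participant, she takes the affine matrix A from native to template millimeters, free of voxel-size scaling, and finds DET = |det(A[:3,:3])|. A smaller head gives a larger DET. Within a mask of about 57 ml around each putamen, she averages the round(1,250 × DET^0.6) hottest 2 mm voxels. She divides that mean by the reference uptake, subtracts one, and records the lower of the two sides.

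Normal values obtained this way are about a tenth below fixed-count values. She should therefore process patients and controls alike with the scaled count, and draw her normal limits from those controls.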